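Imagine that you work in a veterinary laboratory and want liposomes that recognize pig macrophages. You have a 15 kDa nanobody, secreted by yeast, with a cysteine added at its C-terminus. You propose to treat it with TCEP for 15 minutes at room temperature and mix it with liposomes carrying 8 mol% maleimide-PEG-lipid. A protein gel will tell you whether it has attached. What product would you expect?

Most of you will predict one lipid per protein, because we added one cysteine. But remember the two cysteines in the buried disulfide. These conditions can produce a band well above the expected conjugate, and our best guess is that TCEP opens that bond and lets extra lipids attach. You can't count them from the gel, since PEG can make proteins migrate oddly.

So give the protein a 200-fold molar excess of TCEP for only 5 minutes, or keep your 15 minutes and work on ice. Then desalt. Make the liposomes with 4 mol% maleimide-PEG-DSPE plus 4 mol% methoxy-PEG-DSPE.

Now, our knowledge here amounts to gel patterns, without numbers, for one bacterially produced nanobody. Your yeast product might behave differently. Couple gently and harshly reduced portions to the same liposomes, and put free protein in the next lane. If there's no heavy conjugate, keep your routine. If its share is unchanged, go gentler still and consider odd migration or amine reactions. If its share rises with harshness, choose the gentlest reduction that still gives good coupling.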